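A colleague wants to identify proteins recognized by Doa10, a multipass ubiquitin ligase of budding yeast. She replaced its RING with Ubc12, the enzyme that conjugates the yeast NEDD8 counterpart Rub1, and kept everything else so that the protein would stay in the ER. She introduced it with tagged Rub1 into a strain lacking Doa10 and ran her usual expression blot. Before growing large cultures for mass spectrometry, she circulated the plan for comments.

The large cultures should wait, because nothing yet shows that this fusion labels anything. A construct that retains the whole membrane region can accumulate while being almost inactive. Keeping it in the ER may also be unnecessary, as a short soluble fragment can tag a membrane-anchored substrate.

She should add two RING-free Ubc12 fusions. One should carry the smallest cytosolic segment that might bind substrates or their ubiquitin chains, and the other a longer version including any adjacent binding region. She should then compare all three in small cultures against unfused Doa10, blotting for the fusion, total Rub1 conjugates and modification of a known substrate. Only constructs positive in both activity tests deserve scaling up, preferably two of them.

This advice is borrowed from mammalian AMFR, for which the CUE-to-G2BR fragment is a better choice than the RING deletion. It may not carry over to Doa10, especially for substrates recognized within the bilayer. Her small cultures will settle the choice, and any eventual hits will need confirmation with intact Doa10.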